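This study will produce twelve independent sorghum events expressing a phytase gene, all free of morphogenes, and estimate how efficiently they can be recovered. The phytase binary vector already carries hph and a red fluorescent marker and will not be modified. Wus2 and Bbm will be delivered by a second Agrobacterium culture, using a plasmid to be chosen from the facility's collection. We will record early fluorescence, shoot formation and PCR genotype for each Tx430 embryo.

**Vector eligibility.** Before any infection, we will verify that PLTP drives both Wus2 and Bbm in the morphogene plasmid. Plasmids with Axig1:Wus2 will be excluded from production, even if they carry PLTP:Bbm and perform well in single-vector work. Our target cells receive only the phytase T-DNA and must be stimulated by WUS from adjacent cells. Weak expression can therefore reduce recovery to nothing. Because this explanation rests on limited evidence, a small, separate Axig1 group will be grown under identical selection as a check.

**Sample size.** Embryo number equals events required divided by independent, morphogene-free events per embryo. Assuming 0.10 gives 120 embryos, which we will double to 240 for batch variation and poor expression. Phytase may yield less than a reporter, so early batches will update this rate.

**Transformation.** Both cultures will be thymidine-auxotrophic LBA4404 with an accessory virulence plasmid, suspended to OD550 0.7 with 200 µM acetosyringone and 0.005% Silwet. Embryos measuring 1.5–2 mm will receive a five-minute infection with a 9:1 trait-to-morphogene mixture, or with either culture alone as controls. Seven days of dark co-cultivation at 24°C will be followed by seven days of rest, maturation on 20 mg/L hygromycin until shoots appear, and rooting without selection.

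**Classification.** Every regenerant will be tested by PCR for phytase, hph and the morphogenes. We will remove escapes, anticipated at up to a fifth, and morphogene carriers, anticipated at 30–50% of trait-positive plants. Plants sharing an embryo will count separately only if adaptor-ligation PCR shows distinct T-DNA junctions, disregarding bands also present in wild type.

**Outcome and stopping rule.** We will report independent, morphogene-free events per embryo infected. Fluorescence will serve only as a delivery measure. If delivery is good but no trait-bearing shoots develop, we will pause and investigate Wus2 expression before committing more embryos.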